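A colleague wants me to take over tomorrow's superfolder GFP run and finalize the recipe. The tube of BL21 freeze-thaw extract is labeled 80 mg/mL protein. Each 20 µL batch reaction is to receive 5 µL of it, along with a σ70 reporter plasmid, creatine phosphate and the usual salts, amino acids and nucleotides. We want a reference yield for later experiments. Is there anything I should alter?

GFP yield comes from the extract and nucleotides as they stand in the assembled reaction. When extract protein there reaches about 80 mg/mL, standard nucleotides give poor yields and I would double them. Here, though, 80 describes the stock. Five microliters in twenty gives me 20 mg/mL, an ordinary dilute reaction that extra nucleotides would only inhibit. I'll keep ATP and GTP at 1.0 mM each and CTP and UTP at 0.67 mM each, and run the recipe as written.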